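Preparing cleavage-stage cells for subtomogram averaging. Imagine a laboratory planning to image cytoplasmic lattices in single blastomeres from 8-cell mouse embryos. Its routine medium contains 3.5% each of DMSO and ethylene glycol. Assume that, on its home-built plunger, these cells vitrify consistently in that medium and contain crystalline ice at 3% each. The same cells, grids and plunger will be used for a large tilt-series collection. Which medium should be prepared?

The routine medium is the right choice. Excess cryoprotectant becomes a concern when isolated blastomeres inherit the 7.5% recipe designed for intact embryos. On a Leica EM GP2, CD-1 blastomeres need only 2.33% of each agent, so that recipe triples the requirement and may reduce contrast. Vitreous ice by itself gives no warning of such a surplus.

Here, however, the lower boundary is known. A small reduction to 3% produces crystals in the same cells on the same apparatus, which places 3.5% close to the threshold. There is no large surplus to remove, and a concentration suited to another freezer does not override that fact. Lowering the dose would sacrifice usable lamellae.

The laboratory should dissociate and equilibrate the cells on its normal schedule, spread them so that neighbors do not hinder vitrification, and blot and plunge promptly with its established settings. Automated milling and routine ice inspection follow. The full collection should go ahead at 3.5% of each cryoprotectant.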